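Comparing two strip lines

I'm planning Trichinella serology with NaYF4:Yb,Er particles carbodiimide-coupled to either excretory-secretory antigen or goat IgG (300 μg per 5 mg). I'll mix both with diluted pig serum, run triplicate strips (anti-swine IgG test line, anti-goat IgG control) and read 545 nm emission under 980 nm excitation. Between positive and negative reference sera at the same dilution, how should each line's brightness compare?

Your two lines collect different particles. The anti-swine IgG line captures pig IgG from either serum, but it lights up only when some of that IgG has bound antigen-coated particles. The anti-goat line captures the goat IgG particles directly, with no need for Trichinella antibodies.

One possible concern is that coupling protein changes the emission. The green light comes from shielded 4f transitions of erbium within the crystal, so its wavelength barely responds to surface chemistry. Water and surface groups can reduce its intensity, but you use the same conjugates with both sera. Quenching would have to push the positive signal down to background to spoil the comparison, which is very unlikely with an ordinary protein coat and so little autofluorescence under 980 nm excitation.

Unrelated pig IgG also competes for the test line, since only a small share of the total is parasite-specific. With insufficiently diluted serum, this can weaken the signal and hide a marginal positive. It would have to block nearly all particle capture to erase the difference between reference sera, and a short dilution series will locate the best working range. Similarly, any cross-reaction of the anti-goat antibody with pig IgG should affect both control lines about equally at the same dilution, unless the sera differ greatly in total IgG.

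You should see a clearly brighter test line with the positive serum and only weak background with the negative. The control lines should be bright and approximately equal, because the test line does not appreciably deplete the separate goat IgG particles. The test-to-control ratio will therefore be higher for the positive serum.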